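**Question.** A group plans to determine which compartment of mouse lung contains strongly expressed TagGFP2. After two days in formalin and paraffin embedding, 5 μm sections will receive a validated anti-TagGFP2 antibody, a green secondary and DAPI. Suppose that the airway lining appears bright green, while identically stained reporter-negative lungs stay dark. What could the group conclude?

**Model answer.** The stain is being read on top of a strong original signal that processing may not have removed. Abundant targets often leave detectable remnants, as collagen IV does in mass spectrometry after collagenase digestion, probably thanks to resistant end domains. TagGFP2 itself can keep fluorescing in paraffin sections, although this varies between labs, and anyone relying on it should compare unstained and stained neighbours.

Some of this green may therefore be native. That would mislead if the antibody were aimed at a different protein, or if staining efficiency were being measured. Here both sources of light mark TagGFP2, and only its location is wanted. With autofluorescence and nonspecific binding excluded by the negative lungs, the group can conclude, without further controls, that the airway lining contains the reporter.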